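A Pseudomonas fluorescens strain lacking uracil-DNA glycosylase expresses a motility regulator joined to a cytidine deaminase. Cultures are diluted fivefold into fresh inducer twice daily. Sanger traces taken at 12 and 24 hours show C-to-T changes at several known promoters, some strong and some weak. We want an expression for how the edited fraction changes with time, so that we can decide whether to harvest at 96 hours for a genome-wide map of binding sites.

The usual expression, f = 1 − exp(−kt), assumes that edited cells grow as fast as the rest. They probably do not. Editing adds k(1 − f), while a fractional deficit s in growth rate μ removes sμf(1 − f), giving

df/dt = (1 − f)(k − sμf).

As edits accumulate genome-wide, s can rise until sμf exceeds k, and targets decline together. Early points cannot locate that turn. Therefore, save pellets at every dilution, track each promoter's most edited base, and sequence genomes from the measured maximum. Lacking that series, choose 24 hours and expect less at 96.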